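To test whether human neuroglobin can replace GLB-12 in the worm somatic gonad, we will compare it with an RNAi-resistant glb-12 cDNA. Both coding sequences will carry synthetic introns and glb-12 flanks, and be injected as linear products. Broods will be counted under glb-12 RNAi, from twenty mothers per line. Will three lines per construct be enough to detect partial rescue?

Before settling replication, consider that both transgenes rely on flanking DNA alone to reach their tissue. Rebuilding a gene from its coding sequence can strip out internal regulatory elements, and every replicate inherits that omission. Here neuroglobin and your positive control would both look inactive, however many lines you counted.

Somatic gonad expression from glb-12 flanks depends on the gene's native introns, probably through enhancers that synthetic introns lack. Inject each construct at 25 ng/µL together with purified PCR fragments of intron 1, introns 2–3 and intron 4, each at 2–6 ng/µL. Tag the proteins so that you can verify gonad expression in ten or more animals across lines. Three lines is then a reasonable start, provided that you count only expressing lines toward it.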